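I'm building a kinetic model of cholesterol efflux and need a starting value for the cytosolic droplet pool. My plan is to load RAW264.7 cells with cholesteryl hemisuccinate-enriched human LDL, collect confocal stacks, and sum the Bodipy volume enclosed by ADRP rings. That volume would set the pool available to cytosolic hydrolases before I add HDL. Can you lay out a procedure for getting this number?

The hemisuccinate in your LDL is what matters here. Macrophages loaded this way display clear ADRP rings while packing lipid into endolysosomes, probably their main store. Your sum may therefore assign the cytosol lipid that its hydrolases cannot reach, biasing the fitted rates. Outcomes differ from lab to lab, so check the location in your cells as follows.

1. Load for 48 hours at 300–400 µg LDL protein/ml. Run acetylated LDL as the droplet control and native LDL as the baseline. Keep serum in, since bench experience is that native LDL otherwise loads these cells heavily. Track viability, because hemisuccinate is toxic.

2. Establish one permeabilization that retains ADRP, LAMP-2 and Bodipy, then stain all three in the same cells. This is the essential step. Separate samples treated with saponin for ADRP and isopropanol for LAMP-2 could each favor a different population.

3. Plot intensity across structures in individual optical slices. A Bodipy core between two LAMP-2 peaks indicates an endolysosome.

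4. Compare the rings. When both proteins outline the same objects, ADRP alone cannot define your pool. When they outline different objects, you have two populations to measure.

5. As the first scoring method to try, choose a LAMP-2 threshold at which the control droplets are negative. Accept only ADRP-positive, LAMP-2-negative objects as droplets.

6. For each cell, divide the Bodipy volume in each class by total Bodipy volume. Keep droplets, LAMP-2-only deposits, double-positive objects and unresolved objects in separate columns.

7. For supporting evidence, use electron microscopy, which shows a bilayer around endolysosomes and a monolayer around droplets. It will not identify the ADRP-ringed objects without immunolabeling.

Initialize the cytosolic pool from the ADRP-positive, LAMP-2-negative volume, and give the LAMP-2-ringed lipid its own compartment in the model.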